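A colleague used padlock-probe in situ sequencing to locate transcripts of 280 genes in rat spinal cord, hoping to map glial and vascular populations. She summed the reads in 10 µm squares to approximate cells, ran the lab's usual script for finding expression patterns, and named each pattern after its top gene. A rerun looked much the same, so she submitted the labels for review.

These labels need another check, because at cell-sized widths a stable pattern may represent only one gene. Run independent component analysis on grids of 10, 20, 30, 40, 60 and 90 µm. Standardize the loadings within each component and count genes with |z| ≥ 3. Adopt a width well clear of the fine grids where single-gene components proliferate. Around 40 µm is a reasonable guess, pending that check on this instrument. Such squares mix cells, but the analysis separates overlapping sources, so scattered glia can still emerge with several markers apiece.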